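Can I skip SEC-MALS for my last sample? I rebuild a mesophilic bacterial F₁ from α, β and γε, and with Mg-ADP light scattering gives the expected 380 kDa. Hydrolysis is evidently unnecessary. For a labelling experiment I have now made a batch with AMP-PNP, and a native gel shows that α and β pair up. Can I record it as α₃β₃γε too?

You could be calling α₂β₂γε a full ring. Analogues are not interchangeable: AMP-PNP can permit pairing yet fail to support stable addition of the third αβ pair.

Assemble ATP, ADP, ATPγS, AMP-PNP and nucleotide-free samples side by side, and run each with magnesium and its own ligand in the eluent. Look for roughly 380 versus 270 kDa, trusting an absence only if ATP gives full rings. If AMP-PNP falls short, use ADP or ATPγS. Findings differ between labs, so measure this for your enzyme.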